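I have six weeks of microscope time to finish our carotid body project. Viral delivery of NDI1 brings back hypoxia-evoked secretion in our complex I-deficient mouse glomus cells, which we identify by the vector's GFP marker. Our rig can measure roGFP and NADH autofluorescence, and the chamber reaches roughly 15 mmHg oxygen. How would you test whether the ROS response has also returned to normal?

Hypoxia raises intermembrane ROS in both normal and NDI1-rescued glomus cells, but their matrix ROS moves in opposite directions. It falls in normal cells and rises with matrix-facing NDI1. Checking only the customary intermembrane signal could therefore make an altered response look fully restored.

Spend your time on matrix roGFP, after switching to an NDI1 vector without GFP, whose fluorescence would corrupt the ratio. Follow individual wild-type, knockout and rescued cells before, during and after hypoxia. With background removed, compute R = F400/F484 and ΔR = R(hypoxia) − R(baseline), reading before oxygen returns. After recovery, verify the probe with 0.1 mM hydrogen peroxide.

Look for a reversible positive ΔR restricted to NDI1 cells. Support for this pattern is still slim, so use the first week to check its direction and scatter.

In separate NADH recordings, apply 1 µM rotenone. It should raise NADH and prevent a further hypoxic rise in wild type, while the hypoxic rise persists if NDI1 carries the response. Since NADH signaling also returns, matrix oxidation alone cannot show that ROS restores secretion.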